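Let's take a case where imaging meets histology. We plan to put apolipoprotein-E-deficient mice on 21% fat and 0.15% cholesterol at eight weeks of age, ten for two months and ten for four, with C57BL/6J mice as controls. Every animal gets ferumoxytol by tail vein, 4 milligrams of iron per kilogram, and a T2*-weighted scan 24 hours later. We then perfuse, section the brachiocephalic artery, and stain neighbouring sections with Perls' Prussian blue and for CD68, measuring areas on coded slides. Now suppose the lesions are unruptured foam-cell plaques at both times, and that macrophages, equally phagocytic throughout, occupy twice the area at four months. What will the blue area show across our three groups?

Perls' stain responds to acid-releasable ferric iron, so I expect it to show both ferumoxytol concentrated in lysosomes and native haemosiderin. Could native iron account for the pattern? It would have to rival the injected iron, and its main source in plaques is haemorrhage or thrombus. Unruptured foam-cell lesions should have little of either, perfusion removes luminal blood, and intact haemoglobin does not stain. Without ferumoxytol, I would expect nearly blank sections with perhaps an occasional speck, too little to drive the comparison.

I also wonder whether the particles reach every macrophage. At this modest dose, deep cells may take up too little to turn blue, so the blue area will probably be smaller than the CD68 area. With equally phagocytic cells in lesions this small, however, limited access is more likely to soften the ratio than erase it.

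I expect essentially no blue in the C57BL/6J arteries, focal blue in two-month plaques, and roughly twice that absolute area at four months, lying within CD68-positive regions on neighbouring sections. Expressed as a percentage of plaque area, the increase could be smaller because the plaque grows too.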